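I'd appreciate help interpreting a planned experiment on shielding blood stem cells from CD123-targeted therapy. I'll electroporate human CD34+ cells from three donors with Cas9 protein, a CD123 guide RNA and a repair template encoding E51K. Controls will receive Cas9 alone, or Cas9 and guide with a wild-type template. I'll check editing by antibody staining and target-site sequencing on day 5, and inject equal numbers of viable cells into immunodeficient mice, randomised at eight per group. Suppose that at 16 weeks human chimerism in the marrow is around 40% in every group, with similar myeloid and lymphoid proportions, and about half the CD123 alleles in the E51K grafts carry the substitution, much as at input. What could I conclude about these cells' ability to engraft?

The first thing I'd ask is whether unedited cells could be carrying the graft. Template-directed repair tends to be less efficient in quiescent, long-term stem cells than in progenitors, so total chimerism can look normal while the edited fraction dwindles. Your sequencing addresses this. If half the alleles carry E51K, then at least about half the human cells do, since each cell has two copies. A substantial engraftment defect would have pulled that frequency well below input over 16 weeks. Chimerism around 40% also leaves room to see a difference between groups.

The guide could also cut elsewhere, causing mutations or translocations. To mislead you, these would have to be common enough to alter the whole graft, or give a growth advantage that happened to offset an E51K defect. Cas9 delivered as protein acts only briefly, and your wild-type template group shares the guide yet engrafts like Cas9 alone. A compensating clone is unlikely to arise across three donors and return the allele frequency to its starting value each time. Rare off-target events matter for clinical safety, but they wouldn't plausibly explain this result.

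You could therefore conclude that E51K-edited CD34+ cells engraft and produce myeloid and lymphoid progeny for 16 weeks about as well as your electroporated controls, with no evident selection against the substitution. Stable allele frequency alongside normal chimerism is good evidence that the edited cells themselves contribute. That claim covers primary engraftment in this model, within the precision of your groups. Serial self-renewal would need secondary transplants, and protection in vivo would need a challenge with the CD123-targeted therapy.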